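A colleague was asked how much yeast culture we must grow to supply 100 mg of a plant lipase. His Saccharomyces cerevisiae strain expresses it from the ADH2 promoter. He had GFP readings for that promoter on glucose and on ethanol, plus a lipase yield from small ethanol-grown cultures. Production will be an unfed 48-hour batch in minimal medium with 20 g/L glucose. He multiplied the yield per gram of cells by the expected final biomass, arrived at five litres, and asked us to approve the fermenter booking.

The booking should wait, because the yield in this calculation belongs to a different process. Cells raised on ethanol drive ADH2 strongly, whereas cells living on their own ethanol after a minimal-medium glucose batch may give something like a thirtieth of that expression. Reduced protein synthesis may be responsible, although the cause is unsettled. Five litres could supply only a few milligrams. That rough factor is no basis for a corrected volume, so he needs a suitable promoter and a yield measured in the real batch.

1. He should make SSA1 the lead candidate, since its output tends to peak near two days. HXT7, which peaks nearer one day, is the alternative. Each goes ahead of GFP at the same locus with the same terminator, as do ADH2 and TEF1 for comparison.

2. He should grow these and a GFP-free strain in production medium buffered with 100 mM MES. Sampling should cover early growth, roughly every four hours around glucose exhaustion, and the period up to harvest. Glucose and ethanol assays will locate the transition.

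3. Each sample needs immediate cytometry of 5,000 to 10,000 cells. Mean fluorescence and mean scatter give N = FL / sqrt(FSC × SSC). Expression is 100 × (N / Nref − 1), with Nref from the GFP-free culture.

4. He should keep the two promoters that best combine a quiet start with high late output. Stable GFP lingers, so a late maximum need not mean ongoing transcription.

5. With lipase behind both, he should measure growth, early leakage and recovered enzyme at 48 hours. This matters especially for SSA1, which responds to stress and has only limited reporter evidence behind it.

The volume to book is then 100 mg divided by the recovered milligrams per litre, with a margin for scale-up.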